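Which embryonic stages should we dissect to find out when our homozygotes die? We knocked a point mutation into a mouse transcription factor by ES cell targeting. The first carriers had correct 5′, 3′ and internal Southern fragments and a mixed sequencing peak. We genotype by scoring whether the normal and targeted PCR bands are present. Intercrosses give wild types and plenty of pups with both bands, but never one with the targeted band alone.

Best answer: A normal band tells you that normal sequence is present, without telling you which chromosome carries it. Targeting can produce a tandem duplication that keeps a normal copy and extends past your Southern restriction sites. All your checks would pass, and living homozygotes would be scored as heterozygotes.

Before dissecting anything, run digital PCR on stored DNA from the two-band pups and their parents. Use an amplicon near the mutation that detects both versions, plus an unlinked reference. Calculate copies as 2 × (target/reference in the animal) ÷ (target/reference in wild type).

Clean heterozygotes give two. With one retained copy, heterozygotes give three and homozygotes four, and about a third of your two-band pups should be homozygous if they survive normally. Sanger peak heights cannot settle this.

If the carriers all give two, go ahead with timed matings, starting around mid-gestation. If you find extra copies, put the lethality claim aside, map the allele by genome sequencing, and establish whether it still makes normal protein.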